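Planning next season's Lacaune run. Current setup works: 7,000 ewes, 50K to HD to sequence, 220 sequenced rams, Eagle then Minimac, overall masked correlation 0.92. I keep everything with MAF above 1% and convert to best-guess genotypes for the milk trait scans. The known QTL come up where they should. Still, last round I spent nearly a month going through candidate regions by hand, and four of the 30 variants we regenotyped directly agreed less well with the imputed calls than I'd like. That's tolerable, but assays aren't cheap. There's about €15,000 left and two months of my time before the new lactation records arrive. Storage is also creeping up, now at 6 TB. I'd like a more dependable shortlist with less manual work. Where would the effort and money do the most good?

The best return will come from carrying imputation uncertainty into the scans and automating the shortlist, which costs mostly time. Keep Eagle and Minimac. An overall correlation of 0.92 can hide poorly imputed variants and whole regions, and a MAF filter with best-guess calls lets them through looking as certain as the rest.

Start by looking up Minimac Rsq and MAF for the 30 regenotyped variants. If the four disappointments have low Rsq, filtering should solve much of the problem. If they score well, inspect the rams' reads and the assay clusters, since duplications, bad reference calls or the assay itself may be responsible.

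Use the first month to rerun last round's scans on dosages. Keep variants with Rsq above about 0.4 for scanning, and normally require 0.8 before ordering an assay. Flag strong functional candidates below that, as a causal variant can be poorly imputed. Also run fivefold cross-validation of the rams through both imputation steps in your candidate regions, to get an empirical accuracy for each variant.

Average that accuracy in 1 Mb windows and distrust peaks where it falls below about 0.7. Flag windows with unusually dense sequence variants and few array markers too, since haplotypes there are hard to tell apart. On OAR 3.1, expect trouble at 70 to 74 Mb on chromosome 10 and in the MHC at about 25 to 28 Mb on chromosome 20. On another assembly, rely on your own counts.

In the second month, script the regional review. Run conditional analysis or SuSiE, accounting for relatedness and using LD from your own ewes, then annotate with VEP. Have it produce one page per region showing the credible set, accuracy, window flags, number of reference carriers and predicted consequences. Your known QTL and last round's manual decisions make a ready test set.

I'd allow about €7,000 for a multiplex panel of shortlisted variants in ewes chosen to include plenty of predicted carriers, and €1,000 for archiving. Hold the other €7,000 until the validation is in. If errors trace to scarce haplotypes, sequence rams that carry them, and if they trace to thin coverage, top up existing rams. Otherwise, genotype more ewes.

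For storage, keep dosages in PGEN or 8-bit BGEN, convert BAMs to CRAM with the exact reference archived alongside, and delete intermediates you can regenerate.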